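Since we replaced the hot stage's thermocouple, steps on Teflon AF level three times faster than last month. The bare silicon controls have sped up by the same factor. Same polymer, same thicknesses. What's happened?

Your samples are almost certainly running hotter than before at the same setpoint. Both substrates sped up equally, which points to a lower polymer viscosity rather than anything about the Teflon AF. For a polymer like polystyrene, 30 to 50 °C above its glass transition, a factor of three takes only about 5 to 8 °C.

The likeliest cause is that the new thermocouple reads low because it is poorly seated or sits in a different place, so the controller overheats the stage. Check that it is fully inserted and firmly clamped. Then check that the controller's thermocouple type and extension wire match the sensor, and that no old calibration offset remains. It is also possible that the old sensor was wrong and the new one is right.

To settle it, fix an independent, calibrated fine-wire probe to a scrap of silicon at the sample position and compare readings at three setpoints. A melting standard also works, such as benzoic acid at 122 °C or indium at 156.6 °C. Avoid an infrared thermometer, which is unreliable on silicon.

Once you have corrected the temperature, rerun one silicon control. Your data from both months should still be usable, because the controls let you work out the temperature difference from the polymer's WLF shift factors, and the Teflon AF to silicon ratio is unchanged.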